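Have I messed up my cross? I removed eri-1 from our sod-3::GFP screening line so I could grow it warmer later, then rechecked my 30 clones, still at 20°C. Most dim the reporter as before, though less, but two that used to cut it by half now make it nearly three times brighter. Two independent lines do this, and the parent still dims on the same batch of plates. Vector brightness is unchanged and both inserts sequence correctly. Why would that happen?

Your cross is probably fine, since two independent lines agree, the baseline is unchanged, and weaker dimming is what losing eri-1 should give. My best bet is that those two genes respond in opposite directions to partial and severe knockdown. sod-3 is a stress reporter, so partial loss of something essential, such as a mitochondrial protein, can induce it, while deeper loss leaves a sick or delayed worm that makes little GFP. Check what the genes encode and whether the parent looks small or pale on them.

The quickest test is to weaken the RNAi in the eri-1 parent. Match cultures by OD and mix each clone with vector bacteria to give 100, 50, 25, 10 and 3% clone. Run the parent and one new line together at 20°C, including vector alone and one ordinary dimming clone. Image about 30 worms per condition, matched by stage, and record body size. If the parent turns bright as you dilute, dose explains it. Save worms for qPCR, using primers outside the insert, to compare knockdown.

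If the parent just fades back to baseline, the next candidate is tissue reach, because eri-1 improves RNAi in neurons and other resistant cells, where these genes might have the opposite effect. Compare head and intestinal GFP separately, then try tissue-restricted RNAi.

The other possibility is a genetic interaction, either with eri-1 itself, which also affects endogenous small RNAs, or with a background mutation that both lines lost. Crossing in eri-1 from a clean stock, ideally another allele, should restore dimming if eri-1 is responsible. If things remain unclear, a mutant or degron allele of each target gives you an answer without RNAi.

Keep using the new lines, but hold off calling those two genes positive regulators of sod-3. When you move warmer, rerun vector and these clones first, because temperature can shift both the reporter and RNAi strength.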